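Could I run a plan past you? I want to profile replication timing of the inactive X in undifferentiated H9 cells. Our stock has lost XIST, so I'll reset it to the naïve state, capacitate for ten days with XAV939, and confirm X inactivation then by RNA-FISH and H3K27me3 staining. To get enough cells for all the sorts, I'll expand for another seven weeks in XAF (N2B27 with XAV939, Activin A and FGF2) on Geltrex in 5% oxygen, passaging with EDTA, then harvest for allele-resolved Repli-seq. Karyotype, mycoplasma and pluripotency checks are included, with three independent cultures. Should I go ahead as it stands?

Your result depends on the state of the X when the cells are harvested, so I traced the plan through to that point. Resetting is a reasonable way to recover XIST, and although ten days of capacitation may leave inactivation incomplete, your FISH and staining should reveal that. Chromosome loss or gain after naïve culture is another possibility, but your karyotyping covers it.

Allelic resolution also needs most cells to have inactivated the same X, since a balanced mixture would average early and late profiles. Reset cells often preferentially silence their previously inactive copy, which works in your favour, though it is not guaranteed.

What concerns me is the seven weeks after your only check of inactivation. Primed-like human pluripotent cells tend to lose XIST with passaging, followed by H3K27me3 and silencing across parts of the chromosome. Your stock has already lost XIST once, and resetting does not remove that tendency. Neither XAV939 nor low oxygen can be assumed to prevent it, and ten or so passages give eroded cells time to arise and spread. Reactivated regions may replicate earlier, so you could mistake erosion for the normal timing pattern of the inactive X. Karyotype, mycoplasma and pluripotency tests would all still pass, and three cultures could agree because they all eroded similarly.

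I would change the schedule before starting. Erosion is a substantial risk rather than a certainty, but I am fairly sure a day-ten result cannot vouch for cells seven weeks older. Make two adjustments. First, scale up at the naïve stage and capacitate more plates, so that you can label and fix within a few passages of confirming inactivation. Second, validate a sample of each actual harvest with XIST FISH, H3K27me3 staining and allele-specific expression of several X-linked genes, which also establishes the skew. Sequence only cultures that retain a predominantly shared, silent X.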